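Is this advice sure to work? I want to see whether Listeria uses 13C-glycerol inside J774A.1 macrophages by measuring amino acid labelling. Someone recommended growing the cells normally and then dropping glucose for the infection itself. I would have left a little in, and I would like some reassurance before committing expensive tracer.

Yes, this gives clear bacterial labelling in that system, on the strength of hands-on experience rather than matched testing. Leave in even 2.5 mM glucose and neither partner's amino acids label, despite Listeria's ability to use glycerol.

After three days' growth with glucose, switch to glucose-free RPMI plus 20 mM [U-13C3]glycerol right before infecting. Harvest six hours later and measure host and bacterial protein separately. Macrophage survival over that period isn't assured, so watch viability. Go ahead, and call the result glycerol use in glucose-deprived cells.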